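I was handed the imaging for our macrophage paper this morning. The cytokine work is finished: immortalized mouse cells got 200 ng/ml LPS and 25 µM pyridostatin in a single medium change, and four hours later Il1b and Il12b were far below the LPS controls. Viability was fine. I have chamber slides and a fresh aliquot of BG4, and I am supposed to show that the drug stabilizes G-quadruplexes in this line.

My first instinct is to stain LPS against LPS plus drug, but that pair could look identical with a perfectly active compound. When LPS arrives first or at the same time, the pyridostatin-driven rise in BG4 can vanish. Our cytokine result offers no reassurance, because suppression can persist without that rise.

So my main panel will be drug versus vehicle with no LPS in either chamber, still at 25 µM for four hours. I will quantify each nucleus and calculate treated mean over vehicle mean for three separate runs, looking for values above one throughout.

Spare chambers can take LPS alone and the simultaneous mixture. This interaction is known from just one line, so I should see whether ours shares it. If my coauthors want elevated signal in activated cells, I will give the drug four hours ahead of LPS, match the vehicle pretreatment, and recheck cytokines and DNA damage on that longer schedule.

A positive main panel lets me claim stabilization. It will not show that the structures persist during co-treatment or explain the cytokine drop.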